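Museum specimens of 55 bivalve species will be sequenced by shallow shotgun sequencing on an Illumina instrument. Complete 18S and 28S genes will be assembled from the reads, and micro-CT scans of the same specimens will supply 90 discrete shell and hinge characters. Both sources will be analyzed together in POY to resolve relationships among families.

Ribosomal genes come to differ in length as loops and helices grow or shrink around a conserved core, so assemblies pose the same homology problem as amplicons. Optimizing whole fragments alongside CT characters can pull the alignment toward the shell tree and obscure molecular conflict, equal costs notwithstanding. We will therefore map assemblies onto secondary-structure templates and load confidently homologous positions, gaps intact, as prealigned. Only ambiguous segments will remain unaligned, with non-homologous helices in distinct fragments. Any strong molecular clade lost after adding the scans will prompt inspection of the implied alignments.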